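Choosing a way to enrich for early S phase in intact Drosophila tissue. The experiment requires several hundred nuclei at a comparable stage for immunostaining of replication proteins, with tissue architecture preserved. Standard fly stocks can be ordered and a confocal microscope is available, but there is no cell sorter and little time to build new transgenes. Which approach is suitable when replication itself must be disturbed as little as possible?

I would use the second mitotic wave of the third instar eye disc. Cells pause in G1 in the morphogenetic furrow, and those outside the photoreceptor preclusters enter S phase together just behind it. The anterior edge of this stripe therefore gives you early S nuclei without any treatment.

Dissect wandering larvae in room-temperature Schneider's medium, label immediately with 10 to 20 µM EdU for 10 minutes, and fix in 4% formaldehyde for 20 minutes. Select nuclei at the front of the stripe with dispersed EdU and an unlabelled chromocenter. Allow 15 to 20 discs for several hundred nuclei. Mount with spacers and take full stacks, because the nuclei lie at different depths. Soluble PCNA and MCMs can mask the bound pool, so try a brief detergent extraction before fixing if staining is diffuse.

Two alternatives are worth considering:

- Cycle 14 embryos provide thousands of nearly synchronous surface nuclei in the first 10 to 15 minutes of interphase, staged by nuclear length. They are better for numbers and timing, but lack G1 and have an unusual replication programme.
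- Heat-shock cyclin E in salivary glands offers much larger nuclei, but forces S phase entry, so use it only if resolution outweighs perturbation. In that case, shock larvae close to pupation for 30 minutes at 35 °C, since 37 °C scatters entry, and dissect 70 to 90 minutes later, checking the timing with EdU.

Avoid hydroxyurea and aphidicolin, which stall forks and change the proteins bound there.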